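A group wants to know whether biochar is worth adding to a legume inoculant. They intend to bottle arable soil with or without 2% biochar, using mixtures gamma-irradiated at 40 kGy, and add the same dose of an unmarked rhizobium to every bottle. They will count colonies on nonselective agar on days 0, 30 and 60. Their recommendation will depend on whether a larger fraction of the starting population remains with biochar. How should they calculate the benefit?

Begin with what a plate records. Any recovered organism that grows on the agar contributes, so the count per gram at time t is

T(t) = I(t) + B(t),

where I is the inoculant and B is everything else. Persistence is P = I(60)/I(0), and the benefit is R = P with biochar ÷ P without biochar.

The obvious calculation replaces P with

T(60)/T(0) = [I(60) + B(60)]/[I(0) + B(0)].

This is dependable only when B is negligible, and a high radiation dose does not ensure that, because the soil may remain unsterile. As the inoculant declines, even a constant B becomes a larger share of the total. Equal backgrounds could mask a real benefit, while a larger final background with biochar could create a false one. It is not known whether survivors multiply during such an assay, so one initial reading cannot stand in for later ones.

Setting I to zero gives T = B, which leads to the procedure.

1. Prepare uninoculated bottles of both mixtures. Rewet and incubate them just as for the experiment.
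2. Plate them on the counting agar on days 0, 30 and 60, and keep each plate for at least a week.
3. If all remain blank, B is below detection. Report that limit and take T as I.
4. If colonies appear, try autoclaving first. Within a few days before inoculation, put 40 g dry equivalent in each final 500 mL glass bottle, loosen the cap and run one cycle at 123°C and 17 psig for 20 minutes. Do this for both mixtures, so that heating is not confounded with biochar.
5. Repeat the controls on the autoclaved material. If it still yields colonies, count on a selective medium that supports the rhizobium and yields nothing from either control.

With the counts now attributable to the inoculant, calculate P for each bottle and estimate R with a confidence interval across replicates. Conclude that biochar improves persistence in this soil if the interval lies above one.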